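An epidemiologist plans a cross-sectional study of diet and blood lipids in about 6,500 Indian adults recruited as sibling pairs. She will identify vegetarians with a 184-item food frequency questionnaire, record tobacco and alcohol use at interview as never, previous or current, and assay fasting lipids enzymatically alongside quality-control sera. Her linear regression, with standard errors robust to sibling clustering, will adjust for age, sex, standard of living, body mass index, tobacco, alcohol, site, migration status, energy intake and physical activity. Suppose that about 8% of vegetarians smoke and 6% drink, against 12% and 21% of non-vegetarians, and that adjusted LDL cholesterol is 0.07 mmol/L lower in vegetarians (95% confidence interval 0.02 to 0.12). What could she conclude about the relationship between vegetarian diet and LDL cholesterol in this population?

My first thought is that the vegetarians differ in habits besides diet, and that never, previous and current say nothing about dose. If non-vegetarian smokers and drinkers also consume more heavily, some confounding will survive adjustment. Could it amount to 0.07 mmol/L?

Smoking prevalence differs by only four percentage points. Even if I allow smoking a generous effect on LDL of roughly 0.2 mmol/L, that produces a group difference of 0.008 mmol/L before any adjustment. Drinking differs by fifteen points, so it would have to raise LDL by nearly 0.5 mmol/L per drinker to explain the result, again with no adjustment at all. Alcohol mainly raises HDL and triglycerides, and its effect on LDL is small and often downward. Her categories already remove the prevalence differences, and differences in dose among these small minorities would leave too little to worry me.

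I also wonder about adjusting for body mass index and energy intake, since diet may act partly through them. If vegetarian eating lowers LDL by keeping people leaner, her model omits that part. A kilogram per square metre corresponds to roughly a few hundredths of a mmol/L, so the total association could be somewhat different, but her estimate remains a valid comparison at similar body size and intake.

I think she can conclude that vegetarian diet is associated with modestly lower LDL cholesterol in this population, by about 0.07 mmol/L (2.7 mg/dL), with the data compatible with 0.02 to 0.12 mmol/L, after allowing for the measured covariates. Coarse recording of tobacco and alcohol is very unlikely to explain it. The difference is small for an individual and plausible as a dietary effect, although a cross-sectional comparison cannot itself show that changing diet would produce it.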